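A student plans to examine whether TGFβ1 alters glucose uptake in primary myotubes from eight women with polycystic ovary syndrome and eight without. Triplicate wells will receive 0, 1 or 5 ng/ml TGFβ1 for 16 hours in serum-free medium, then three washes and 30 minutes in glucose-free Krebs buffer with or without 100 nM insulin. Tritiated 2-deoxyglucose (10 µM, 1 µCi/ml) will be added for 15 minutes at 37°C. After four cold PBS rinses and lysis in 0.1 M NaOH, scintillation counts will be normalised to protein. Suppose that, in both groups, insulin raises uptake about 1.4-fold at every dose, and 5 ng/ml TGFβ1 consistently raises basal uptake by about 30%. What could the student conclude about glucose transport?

The label could be counted without passing through a transporter, either by diffusion or by remaining in extracellular fluid. However, deoxyglucose is very polar and crosses intact membranes slowly, while glucose-free buffer leaves transporters free of competition. Four cold rinses remove external tracer while phosphorylated tracer stays trapped. A constant background would also shrink the observed effects: if it were a fifth of basal counts, the true increase would be about 38%. Creating the increase would require TGFβ1 to make cells leaky, which is unlikely at this dose with insulin responsiveness preserved. Cytochalasin B wells could quantify the background.

TGFβ1 can also alter hexokinase activity and the protein recovered in NaOH. At 10 µM tracer, phosphorylation is unlikely to be limiting. Protein would have to fall by about 23% to explain the result, whereas extra matrix would push the ratio downwards.

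The student can conclude that 5 ng/ml TGFβ1 raises basal glucose uptake by about 30%, most likely through increased transport, in both groups. The 1.4-fold insulin response is typical of cultured human myotubes and is preserved, giving no sign of induced insulin resistance under these conditions. The assay does not identify which transporter is responsible.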